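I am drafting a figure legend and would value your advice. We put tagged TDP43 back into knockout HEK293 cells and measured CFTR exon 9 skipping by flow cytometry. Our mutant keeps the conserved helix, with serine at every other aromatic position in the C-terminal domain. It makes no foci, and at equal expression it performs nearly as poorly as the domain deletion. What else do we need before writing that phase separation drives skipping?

That legend would blame lost droplets for damage that losing two tryptophans can cause by itself. These residues flank the helix and support skipping, though condensation survives their removal, so keeping the helix did not protect you.

Rebuild the mutant with only the disordered segments' phenylalanines changed to serine, retaining the tryptophans and tyrosine. Run a tryptophan-only variant alongside it, comparing foci and skipping at matched expression. Expect the first to stay diffuse and splice nearly normally, and the second to condense but splice poorly. That outcome would argue against your claim.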